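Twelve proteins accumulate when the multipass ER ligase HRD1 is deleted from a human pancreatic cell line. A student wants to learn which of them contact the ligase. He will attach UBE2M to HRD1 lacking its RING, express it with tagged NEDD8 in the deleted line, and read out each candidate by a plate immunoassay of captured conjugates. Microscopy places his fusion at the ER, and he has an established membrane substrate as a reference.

**1. Does the microscopy show that he is ready to run the plates?**

No. It establishes expression and location. A fusion that preserves a multipass ligase's architecture can still be almost unable to transfer NEDD8. Plates depend on that transfer just as mass spectrometry does, so twelve negative results could be meaningless.

**2. What should he do first?**

He should add two RING-free fusions, one containing the smallest cytosolic region likely to bind substrates or ubiquitin chains and one extending through the next binding region. He should compare all three with unfused HRD1, blotting for the fusion, overall NEDD8 conjugation and modification of the reference. Only constructs positive in both activity tests belong in the assay.

**3. If only a soluble fragment passes, can he use it for membrane candidates?**

Yes. A cytosolic fusion can reach the exposed part of an anchored protein, although it may miss substrates recognized within the bilayer. Evidence for this comes from AMFR and does not predict the best HRD1 construct. He should include free UBE2M and a binding-defective control, then confirm positives through binding and ubiquitination assays with intact HRD1.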